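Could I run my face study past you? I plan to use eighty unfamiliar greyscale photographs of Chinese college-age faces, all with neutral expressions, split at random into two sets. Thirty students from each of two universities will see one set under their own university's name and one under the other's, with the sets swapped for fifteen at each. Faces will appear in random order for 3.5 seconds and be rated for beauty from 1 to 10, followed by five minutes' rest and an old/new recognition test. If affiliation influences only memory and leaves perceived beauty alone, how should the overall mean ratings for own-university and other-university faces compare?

I'll start with the photographs, since two random sets of forty won't be exactly equal in attractiveness. Suppose set A is better looking by half a point. At each university, fifteen students see A labelled as their own and gain half a point in that direction, while the other fifteen see A labelled as the other university's and lose the same amount. Every photograph contributes equally to both conditions, so the difference cancels in the overall means. Even a large imbalance would matter only if the swap groups ended up unequal or used the scale very differently, and any remainder should be small here. It could widen the spread of individual difference scores, so I would include the set assignment in the analysis.

Next I wonder whether a memory advantage could leak into the ratings, because familiar faces often seem more attractive. But these faces are unfamiliar, and each is rated on its first presentation, before the rest and the recognition test. Better subsequent memory has no way to alter a rating already given. If the label made people look more closely and thereby like a face more, that would be an effect on perceived beauty, which your supposition excludes.

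I also consider whether one university's name carries more prestige. With thirty students from each, that name is the own-university label for half the sample and the other-university label for the rest, so a shared preference for it would cancel too.

I therefore expect the overall mean beauty ratings for own-university and other-university faces to be essentially equal, differing only by sampling noise, even if own-university faces are recognised better. Individual swap groups may show opposite differences because of the photographs, but the pooled difference should be near zero. I would report it with its confidence interval to show how large a beauty effect you can exclude.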